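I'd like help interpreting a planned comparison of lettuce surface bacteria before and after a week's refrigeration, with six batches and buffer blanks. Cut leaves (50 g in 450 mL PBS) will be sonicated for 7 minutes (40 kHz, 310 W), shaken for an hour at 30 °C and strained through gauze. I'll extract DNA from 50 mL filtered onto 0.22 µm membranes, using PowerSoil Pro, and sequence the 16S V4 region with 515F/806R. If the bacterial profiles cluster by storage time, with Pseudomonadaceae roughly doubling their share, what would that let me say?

I first wonder what cutting and sonication do to the leaf itself. They release plastids and mitochondria, which pass through gauze, collect on the membrane and amplify with 515F/806R. Their contribution could be large and could change as leaves age, and buffer blanks won't reveal it. However, these sequences are easy to identify, so they mainly cost depth, provided I remove them before calculating shares. Cut edges also release some internal bacteria, though surface populations probably dominate.

Next I consider the hour at 30 °C, when leaked sap makes the PBS a weak growth medium. To create the result, Pseudomonadaceae would need at least one extra doubling relative to the other bacteria, specifically in stored samples. With lag time, dilute nutrients and identical handling, that seems unlikely. A week in the refrigerator gives these cold-tolerant organisms far more opportunity.

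If the pattern holds within batches after organelle reads are removed, with adequate depth and clean blanks, I would say that refrigerated storage shifted the recoverable leaf-associated community, roughly doubling the relative abundance of Pseudomonadaceae. Growth in the cold is the likeliest explanation, but claiming increased numbers would require counts or bacteria-specific qPCR, since their share also rises when others decline.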